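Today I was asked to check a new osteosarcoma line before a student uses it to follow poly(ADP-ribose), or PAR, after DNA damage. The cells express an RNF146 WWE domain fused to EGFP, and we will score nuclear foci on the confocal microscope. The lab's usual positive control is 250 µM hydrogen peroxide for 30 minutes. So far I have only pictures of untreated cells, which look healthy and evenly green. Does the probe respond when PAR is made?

The WWE domain here is attached to EGFP, so I am measuring where a fluorescent protein gathers. That settles the dose. When WWE domains carry luciferase fragments, peroxide above roughly 50 µM can suppress the light and hide a real response, and I would titrate downward beside a nonbinding mutant. This assay has no luciferase reaction to disturb. A fluorescent WWE probe can still report PAR after half an hour at 250 µM, so I will use our normal control.

1. I will plate the cells in glass-bottom dishes a day ahead, sparsely enough to outline individual nuclei.
2. I will set up vehicle, peroxide, and peroxide plus a PARP inhibitor. The inhibitor goes on an hour early and stays throughout, to show whether any foci depend on PAR synthesis.
3. With the stage at 37 °C, I will choose a low laser power that leaves bright spots unsaturated, take baseline pictures and keep those settings for every dish.
4. I will dilute peroxide freshly and add it to 250 µM. I will image every few minutes through the 30-minute endpoint, since PAR turns over quickly and the earlier frames cost little.
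5. I will outline nuclei and count foci with one threshold for all conditions, comparing cells with similar overall EGFP brightness. The response is mean foci per treated nucleus minus mean foci per vehicle nucleus at the same time point.
6. I will repeat this on separate days and treat each day as a replicate.

If peroxide produces foci and the inhibitor prevents them, the student can have the line. If nothing happens, I will check the peroxide stock and stain a parallel dish with a PAR antibody, which will separate a failed treatment from a failed probe.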